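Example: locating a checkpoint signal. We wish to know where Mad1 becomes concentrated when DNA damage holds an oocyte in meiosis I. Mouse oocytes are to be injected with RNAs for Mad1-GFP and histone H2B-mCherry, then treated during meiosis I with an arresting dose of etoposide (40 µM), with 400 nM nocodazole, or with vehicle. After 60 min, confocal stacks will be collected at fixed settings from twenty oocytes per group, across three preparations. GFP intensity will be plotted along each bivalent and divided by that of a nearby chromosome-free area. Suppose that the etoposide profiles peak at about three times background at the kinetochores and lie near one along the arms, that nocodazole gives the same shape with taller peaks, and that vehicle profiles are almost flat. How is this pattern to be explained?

Let's sketch a bivalent, with kinetochores at its poleward ends and arms between them. Etoposide traps topoisomerase II and should break DNA at many sites, including the arms. If Mad1 gathered at breaks generally, we would see it along the chromatin. If damage works through the usual spindle checkpoint platform, we would see peaks at the kinetochores, which is what we have.

Could the tagged protein be misleading us? Excess Mad1-GFP might sit on kinetochores regardless of damage, and oocytes early in meiosis I carry Mad1 there anyway. But either effect would have to generate threefold peaks, and the vehicle oocytes, with the same RNA and timing, are almost flat. Bleed-through from H2B-mCherry would follow the whole bivalent in every group. Nocodazole also shows that our reporter goes where it should when attachments are lost.

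Could we be missing Mad1 on the arms? Cytoplasmic GFP could hide a thin or rapidly exchanging pool, so a ratio near one does not mean that no molecules visit. However, we are asking where Mad1 becomes concentrated, and enrichment approaching that at the kinetochores would be easy to see in these profiles.

So we explain the pattern as DNA damage causing Mad1 to accumulate at kinetochores, with no detectable enrichment along the arms. That fits an arrest signalled by the kinetochore-based spindle checkpoint, in which Mad1 and Mad2 generate the inhibitor of the APC/C. Nocodazole gives taller peaks because it disrupts attachments broadly and drives stronger recruitment, while the attached kinetochores in vehicle oocytes have largely shed Mad1. Whether damage acts by disturbing attachment or by altering centromeric chromatin is a further question, but the location is the kinetochore either way.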